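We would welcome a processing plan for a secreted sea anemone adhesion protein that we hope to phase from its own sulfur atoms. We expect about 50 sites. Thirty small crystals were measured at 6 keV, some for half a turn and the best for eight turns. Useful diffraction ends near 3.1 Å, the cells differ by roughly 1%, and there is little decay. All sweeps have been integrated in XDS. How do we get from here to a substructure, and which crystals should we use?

A quick conventional merge could tell you that these crystals have no anomalous signal when they actually do. Bijvoet differences of about 1% can vanish beneath residual scaling errors at any multiplicity. The merging program may therefore determine your success, so settle that before judging crystals.

1. Index all thirty data sets consistently and give them, unmerged, to phenix.scale_and_merge with Friedel mates separate. This is the essential step, because it scales locally in reciprocal space and weights data sets to protect anomalous differences.

2. Change minimum_datafile_fraction from 0.30 to about 0.05, going lower if your smallest-to-largest ratio of observation counts requires it. Otherwise you will lose the half-turn sweeps.

3. Retain data sets whose own anomalous correlation is zero or slightly negative. Most may look that way.

4. Group the cells with BLEND, but merge each group in Phenix, since BLEND's synthesis mode calls AIMLESS. Compare the groups with the complete merge in phenix.anomalous_signal and SHELXC. Use everything unless a subset is clearly better or a crystal is truly non-isomorphous.

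5. As loose guides, aim for an overall half-set anomalous correlation around 0.6 or higher, multiplicity of several hundred with mates separate, and overall I/σ comfortably beyond 100. Multiplicity and I/σ of several dozen may be insufficient. If signal is still poor, add long, low-dose sweeps from good crystals.

6. Feed the Phenix intensities to SHELXC. Start with the cutoff where d″/σ drops to about 1.3–1.4, even if that is near your diffraction limit; noise gives about 0.8. Run up to 10,000 SHELXD trials.

7. Plot CCall against CCweak, seek a high-scoring group separated from the main cloud, and verify it through density modification.

Experience with this route is limited, and its standing against XSCALE is unknown. Put alternative merges through the same search to check it on your data.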